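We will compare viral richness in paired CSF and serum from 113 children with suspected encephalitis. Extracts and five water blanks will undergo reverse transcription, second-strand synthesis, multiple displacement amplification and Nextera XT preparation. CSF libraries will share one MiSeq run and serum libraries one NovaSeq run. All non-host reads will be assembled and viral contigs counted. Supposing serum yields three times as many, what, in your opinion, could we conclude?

The obvious reading is that these children carry a richer viral community in serum than in CSF. That is biologically plausible, and the pairing and shared preparation seem to support it.

However, contig counts depend heavily on how many non-host reads enter the assembly, and here each fluid has its own instrument. A MiSeq run gives roughly 25 million read pairs at most, or about 200,000 per child. A NovaSeq run gives roughly a billion or more, so serum would be sequenced tens to hundreds of times more deeply. Scarce viruses that assemble in serum could leave only stray reads in CSF. Different human fractions could widen or narrow this gap, and water blanks reveal contamination without correcting depth. Identical viral communities could therefore easily give a threefold difference.

Sequence both fluids together, subsample each pair to equal non-host depth, and count viral taxa, since one genome can yield many contigs. As designed, we could conclude only that the serum workflow recovered more contigs, leaving the richer fluid unidentified.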